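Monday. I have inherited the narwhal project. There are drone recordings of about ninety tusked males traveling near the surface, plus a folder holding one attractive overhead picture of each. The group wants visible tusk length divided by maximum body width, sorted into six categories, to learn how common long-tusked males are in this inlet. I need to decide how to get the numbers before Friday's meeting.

The folder is tempting, but could I tell from one overhead picture that a whale was pointing slightly downward? Probably not. Its width would hardly change, while its tusk would shrink to true length times the cosine of the pitch. At 30 degrees I would lose about 13%. Pointing upward shortens it too, so averaging across whales will not cancel the error. I would simply count too few long tusks.

Most of my effort should therefore go into the recordings. I will follow each male through his surfacing, even if his picture seems perfect, watch the tusk lengthen and shorten relative to his width, and measure the clear frame where it lies closest to a right angle with the viewing direction.

I have no dependable error rate for narwhals. For a random subset, I will score both the folder picture and my chosen frame, then tabulate how often and in which direction each starting category changes. That only checks frame choice, since true lengths remain unknown. Where recordings are missing, I will use broader categories and say that lengths are probably underestimated.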